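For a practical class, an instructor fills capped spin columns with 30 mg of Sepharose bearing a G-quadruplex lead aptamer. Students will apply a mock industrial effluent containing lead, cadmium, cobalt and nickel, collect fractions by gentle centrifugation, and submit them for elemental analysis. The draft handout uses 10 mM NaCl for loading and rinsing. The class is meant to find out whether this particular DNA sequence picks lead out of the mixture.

**Question 1. Would a large yield of lead answer the class's question?**

It would not. At such low salt, the backbone and support offer many sites for divalent metals. Lead can be retained by unrelated DNA, and cadmium and cobalt can accompany it. The liquid must suppress this general binding while allowing recognition. Students need to show both that other metals are removed and that a different sequence holds little lead.

**Question 2. What should the handout tell them to do?**

The essential revision is to replace the sodium chloride with magnesium chloride and rinse generously. Treat an aptamer column and a poly-T column identically, saving the flow-through, rinse and eluate.

1. Dissolve magnesium chloride hexahydrate at 1.02 g/L to give 5 mM, adjust to pH 6.0, and keep it at 4 °C through step 4.
2. Pass 5 mL through each column in successive spins.
3. Apply 30 ng of each metal in 1 mL of this solution. Check the pH first, since acidic standards easily shift it.
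4. Rinse with a total of 5 mL. Stopping at 1 mL makes the columns harder to tell apart.
5. At room temperature, cap the outlet, add 250 µL of 1 mM EDTA at pH 6.0, wait seven minutes, then uncap and spin. Do this three times, because lead is released slowly.
6. Determine all four metals in each fraction. Percentage recovery equals 100 × concentration × fraction volume / mass loaded.

**Question 3. What outcome would support recognition, and with what limits?**

The aptamer eluate should hold roughly eight tenths of the lead and less than about 15% of each other metal, while poly-T yields only about one tenth of the lead. Spinning changes contact time, so the instructor should rehearse with both columns and extend the rinse if poly-T retains much more. Any added buffer needs both checks again, since merely containing magnesium does not guarantee success. The conclusion also excludes copper, which binds either sorbent and emerges with lead.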